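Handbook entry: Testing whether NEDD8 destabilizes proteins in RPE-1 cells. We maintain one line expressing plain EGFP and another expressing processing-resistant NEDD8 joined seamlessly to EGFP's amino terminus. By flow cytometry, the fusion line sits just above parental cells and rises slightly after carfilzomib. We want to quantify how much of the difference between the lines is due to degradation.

A faint population can reflect both rapid destruction and protein that hardly shines. Seamless NEDD8-GFP fusions are mostly nonfluorescent in mammalian cells, so cytometry understates their rescue by inhibitors.

1. Separate the domains with eight residues. This matters most, as it can return fluorescence without stabilizing the protein.
2. Keep alanines in place of precursor glycines 76 through 78, because liberated GFP contaminates the signal. Blot with and without inhibitor for fusion (36 kDa) and free GFP (28 kDa).
3. Apply 10 µM MLN7243 for two to three hours to accumulate enough protein to measure.
4. In matched samples, divide the treatment-induced change in mean fluorescence by the change in linear-range band intensity. Spacer performance is little explored across cell types, so benchmark against a fluorescent, destabilized GFP on the same blot. If yours is severalfold lower, replace the spacer or rely on blots.
5. Verify a short half-life by cycloheximide chase. Check flat drug responses by blot as well, especially with autophagy blockers, for which the fluorescence readout is unvalidated.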